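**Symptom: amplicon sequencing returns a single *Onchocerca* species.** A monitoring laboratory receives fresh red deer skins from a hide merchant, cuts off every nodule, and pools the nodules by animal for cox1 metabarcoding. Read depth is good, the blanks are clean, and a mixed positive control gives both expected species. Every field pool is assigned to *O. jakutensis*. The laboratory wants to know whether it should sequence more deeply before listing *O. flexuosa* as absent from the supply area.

**Likely cause.** The species may have been separated before the skins arrived. *O. jakutensis* nodules stick to the hide, but *O. flexuosa* nodules mostly remain in the fascia of the back muscles. Extra reads cannot recover worms that went to the butcher, and mixed infections will look like single ones.

**Remedy.**

1. Move collection to the skinning room, ahead of trimming, and give each hide and carcass a shared number.
2. Include animals whether or not lumps are showing.
3. Take nodules from the inner hide, particularly the lower back and thighs.
4. Take nodules from the carcass fascia between shoulder blades and sacrum, and over the thighs.
5. Keep separate pools for each animal and surface, saving worm pieces for morphology.
6. Tabulate species by surface. The evidence for the separation is limited, and skinning technique may affect it.

**Existing data.** Report the proportion of skins with confirmed *O. jakutensis*. List *O. flexuosa* as inadequately sampled and possibly common. Attach no upper prevalence limit, because its detection probability on skins could be almost zero.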